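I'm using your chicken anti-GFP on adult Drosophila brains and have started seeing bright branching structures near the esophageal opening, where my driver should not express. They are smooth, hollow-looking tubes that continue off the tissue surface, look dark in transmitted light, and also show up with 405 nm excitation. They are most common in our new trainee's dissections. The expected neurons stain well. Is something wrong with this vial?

Those are almost certainly tracheae, and the good staining of your neurons suggests the vial is fine. Large air tubes run around the esophageal opening. Trapped air makes them dark in transmitted light, and their cuticle lining autofluoresces, especially with 405 nm excitation. Your trainee is probably just leaving more of them attached.

For the next batch, I would do the following:

1. Remove the tracheae before fixation, while they are air filled and easy to see. They look silvery against a black background with side lighting. Steady the brain, grip a loose end with fine forceps and peel gently along the surface. Leave deeply embedded branches, since pulling them tears the tissue.
2. Check the brains again during the first washes. Floating brains usually still have air sacs or tracheae attached, and you can tidy them before adding the primary.
3. Include two or three brains without primary antibody, deliberately leaving some tracheae on, and image them at your usual settings. Equally bright tubes confirm that the anti-GFP is not responsible. For a quicker answer, simply mount a fixed, unstained brain.

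If the tubes are much brighter in stained brains than in unstained ones, some antibody is also sticking to them. Extra signal in the no-primary control points to the secondary, so spin it down, dilute it further or try a highly cross-adsorbed one. If the extra signal requires the primary, try a further twofold dilution. In either case, block for an hour in 5% normal serum from the secondary's host species. Should it persist, stain flies lacking the driver to distinguish sticking from real tracheal expression.

Your existing samples should still be usable. Collect a 405 nm channel to identify the tubes, and exclude them from any intensity measurements. If they overlap processes you need to trace, switch to a far-red secondary such as Alexa Fluor 647, where tracheal autofluorescence is much weaker.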